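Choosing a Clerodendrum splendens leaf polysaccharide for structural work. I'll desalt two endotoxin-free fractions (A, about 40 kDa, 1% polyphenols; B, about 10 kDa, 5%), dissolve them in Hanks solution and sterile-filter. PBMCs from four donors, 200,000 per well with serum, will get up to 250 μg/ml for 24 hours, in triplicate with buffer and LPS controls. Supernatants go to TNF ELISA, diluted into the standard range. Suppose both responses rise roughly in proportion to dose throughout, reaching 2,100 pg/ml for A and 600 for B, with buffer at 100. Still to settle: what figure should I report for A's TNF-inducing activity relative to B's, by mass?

Let's start by subtracting the background. A induces 2,000 pg/ml and B induces 500 at the same mass concentration. Now suppose that the resulting ratio of four turned out to be wrong, although the buffer and LPS wells looked fine. What could we have missed?

We might have mistaken a ratio of responses for a ratio of potencies. That would matter if either curve flattened or had a threshold. Here both rise roughly in proportion to dose, and the ELISA readings are in range, so we can compare slopes: about 8 pg/ml per μg/ml for A and 2 for B. We can check this against an equal response, since about 62.5 μg/ml of A should match 250 μg/ml of B.

We might also have missed suppression by B's polyphenols, which neither control contains. At the top dose, B brings 12.5 μg/ml and A brings 2.5, enough for some polyphenols to affect monocytes. But to explain the gap, they would have to remove about three quarters of B's response. Inhibition that strong should grow with dose and bend B's curve downward, which we don't see, and serum binding further lowers free polyphenol levels. As inert mass, they barely matter, moving the ratio only to about 3.8.

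Finally, we might have weighed salt or lost material on the filter. The fractions are desalted, though, and soluble polymers of 10–40 kDa should pass readily, so a large unequal loss is unlikely.

We can report that A has about four times B's TNF-inducing activity per unit mass, as a background-subtracted slope ratio in this assay up to 250 μg/ml. We should calculate it within each donor to get the interval. Molecular weight needs no correction in a comparison by mass, and on this measure A is the one to take forward.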